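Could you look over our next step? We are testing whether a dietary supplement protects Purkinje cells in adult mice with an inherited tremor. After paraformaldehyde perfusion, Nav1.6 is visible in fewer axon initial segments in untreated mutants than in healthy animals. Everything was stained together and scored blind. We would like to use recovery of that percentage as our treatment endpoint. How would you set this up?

First establish that there is anything to rescue. Such deficits can disappear with better detection, and blinding cannot correct staining that misses more channel in one group.

1. Perfuse fresh untreated mutants and controls with glyoxal fixative.
2. Select a better Nav1.6 antibody, one labeling almost all control Purkinje initial segments.
3. Locate segments through the Kv1.2-positive pinceau around them, verifying its presence in both groups. Granule layer staining makes ankyrin-G confusing.
4. Compare positive percentages per mouse.

Until the deficit survives restaining, neither adopt this endpoint nor describe Nav1.6 as lowered.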